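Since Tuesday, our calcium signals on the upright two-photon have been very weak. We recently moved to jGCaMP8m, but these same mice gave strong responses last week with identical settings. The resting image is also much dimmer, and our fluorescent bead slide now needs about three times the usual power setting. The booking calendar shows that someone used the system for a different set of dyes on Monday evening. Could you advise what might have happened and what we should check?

Most likely something was left changed on Monday evening. The dim beads put the fault in the microscope, so jGCaMP8m and your mice are very unlikely to be responsible. Ask that user what they altered, then test on the beads, changing one thing at a time.

Check the wavelength first, as the laser may still be tuned for their dyes. Confirm about 920 nm on the laser itself, along with mode locking and your usual dispersion compensation. Next, with the PMTs off, check for a swapped emission filter or dichroic, or a partly seated slider. You want a green filter of roughly 525/50. Then check PMT gain, and that the objective is yours, clean and has any correction collar set correctly.

If that doesn't solve it, measure power under the objective. Low power at your usual setting points to an attenuator, Pockels cell calibration or a clipped beam. Normal power with sharp but dim beads points to detection or lengthened pulses, while smeared beads or uneven illumination suggest the objective or alignment. Leave realignment to the facility manager.

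Avoid tripling the power on the mice, as it risks heating the tissue, and flag all recordings since Tuesday. Once it's fixed, save a bead image at a measured power as a quick check before each session.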